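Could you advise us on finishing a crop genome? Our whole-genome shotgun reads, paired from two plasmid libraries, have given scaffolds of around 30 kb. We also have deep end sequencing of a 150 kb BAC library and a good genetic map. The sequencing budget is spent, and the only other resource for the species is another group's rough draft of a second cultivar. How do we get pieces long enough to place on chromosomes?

Most people would load the BAC pairs next. However, each insert spans about five of your scaffolds, so it links distant ones and skips their neighbors. Even with dense ends, you risk interleaved chains that count each other's sequence as gaps and inflate the assembly.

You need intermediate links first, and that rough draft can supply them, since its breaks mostly differ from yours.

1. Check against the genetic map that the second cultivar is collinear, because borrowed order can conceal rearrangements.
2. Align the assemblies, setting the identity cutoff from single-copy divergence, and chain good hits into unique anchors.
3. Join your scaffolds wherever they lie consecutively on one draft scaffold, requiring two pieces of support per join. Take order, orientation and approximate gaps, but no bases.
4. Then add the BAC pairs and anchor to the map.

Experience with this approach is limited, so compare the final span with a genome size estimated from your original scaffolds plus unassembled reads. A large excess suggests that chains still interleave.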